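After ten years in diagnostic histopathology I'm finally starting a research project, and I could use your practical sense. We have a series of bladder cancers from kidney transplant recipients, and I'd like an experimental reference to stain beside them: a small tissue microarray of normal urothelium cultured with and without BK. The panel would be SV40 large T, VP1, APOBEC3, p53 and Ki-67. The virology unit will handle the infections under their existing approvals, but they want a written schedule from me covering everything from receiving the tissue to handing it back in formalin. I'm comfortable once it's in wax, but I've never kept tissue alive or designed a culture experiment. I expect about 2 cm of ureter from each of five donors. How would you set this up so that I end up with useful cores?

I'd culture paired mock and BK explants from each donor for about three weeks, using the first donor as a pilot. APOBEC3 appears late, mostly in virus-negative neighbours of infected cells being shed from the surface, so two-week cores can be full of large T and VP1 yet almost blank for APOBEC3.

Have the ureter sent fresh in cold transport medium and set it up that day. Trim the fat, open it lengthwise without touching the lining, and cut five pieces about 4 to 5 mm across. Fix one immediately as a baseline. Place the others urothelium up on membrane inserts, with medium just reaching the tissue, at 37°C in 5% CO2. RPMI with 5% serum and antibiotics is a reasonable start.

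On day one, virology infects two pieces using their standard protocol and mock-treats two. Ask for medium changes every two to three days and fix one pair at day 14 and one at day 21 after infection. Timing may vary with donor and virus stock, so check the pilot for inclusions and VP1-positive cells leaving otherwise intact urothelium. Then use day 21 in duplicate for the remaining donors, going later if extrusion and APOBEC3 are absent and mocks stay healthy, or earlier if the epithelium is largely destroyed. If mock explants deteriorate, fall back on urothelial cells differentiated on inserts.

Specify 24 hours in neutral buffered formalin, subject to the unit's inactivation rules. Embed on edge and stain whole sections with H&E, large T and VP1 before coring, because infection is patchy. Take 1.5 to 2 mm cores, two per block where possible, including extrusion sites and their neighbouring cells.

Ask theatre for tissue away from diathermy, and label the pot "NO FORMALIN" yourself.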